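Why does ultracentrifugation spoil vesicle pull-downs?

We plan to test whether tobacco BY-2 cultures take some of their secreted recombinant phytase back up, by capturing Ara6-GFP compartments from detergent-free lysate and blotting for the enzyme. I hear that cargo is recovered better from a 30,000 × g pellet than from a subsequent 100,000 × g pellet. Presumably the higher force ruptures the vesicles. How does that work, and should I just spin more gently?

You are treating a conjecture as the mechanism. The effect itself is real for tagged Phytophthora infestans RXLR effectors in Nicotiana benthamiana leaves: both crude pellets hold bait and effector, but clathrin or Ara6 capture recovers effector mostly from the slower one. Damage is conceivable. However, you would see the same thing if the effectors occupied larger structures, such as late endosomes, while those sedimenting later were in unrelated vesicles. The recovery pattern cannot distinguish these accounts, nor does it guarantee where phytase in cultured cells will turn up.

Filter one lysate and clear it at 1,000 × g (10 min) and 16,000 × g (40 min). Pellet at 30,000 × g, then at 100,000 × g, for an hour apiece, and give each pellet its own pull-down. Blot eluates from equal cell masses together for phytase, Ara6 and an ER marker. That marker matters especially here, as outgoing enzyme passes through the ER.

Pursue your uptake question with the fraction giving more phytase and no ER signal, or with both if they tie.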